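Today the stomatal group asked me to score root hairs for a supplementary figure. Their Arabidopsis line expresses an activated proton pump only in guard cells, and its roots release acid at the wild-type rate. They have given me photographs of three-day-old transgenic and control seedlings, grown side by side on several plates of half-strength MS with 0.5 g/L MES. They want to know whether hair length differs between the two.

The words "activated pump" make me look twice at that recipe. When such a pump operates in roots, it can overwhelm this much MES, and the acidified agar cuts hair growth short. A line capable of longer hairs can then appear to make shorter ones. Separating those effects takes a second set of plates containing 10 mM MES.

Here the activated pump is confined to guard cells, and the roots release no extra acid. There is nothing to make the agar more acidic around one genotype, so the ordinary plates suit the question.

I'll have the filenames coded and then measure fully grown hairs over an equivalent length of each root, collecting a few hundred for each line. I'll compare seedling averages with plate as a blocking factor, since counting every hair independently would exaggerate my precision. The figure will show those averages and the estimated difference with its interval. If a difference appears, I'll report it as a phenotype of the line.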